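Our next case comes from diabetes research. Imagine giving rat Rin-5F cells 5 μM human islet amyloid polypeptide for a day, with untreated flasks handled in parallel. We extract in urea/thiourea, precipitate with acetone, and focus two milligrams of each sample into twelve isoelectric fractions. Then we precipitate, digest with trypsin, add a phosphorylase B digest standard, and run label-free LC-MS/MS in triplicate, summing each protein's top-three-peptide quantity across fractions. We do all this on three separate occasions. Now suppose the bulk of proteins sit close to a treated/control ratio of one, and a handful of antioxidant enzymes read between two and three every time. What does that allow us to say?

With two precipitations and a focusing step, we should ask whether uneven recovery could manufacture these ratios. The phosphorylase B standard goes in late, so it cannot correct earlier losses. However, a general loss or detection difference would shift most proteins together, and ours sit near one. Losing one fraction would affect unrelated proteins with similar isoelectric points. We would need a two- to threefold bias that picks out antioxidant enzymes in the same direction on three occasions, which is unlikely.

Could treatment change the proteins' chemistry instead? Oxidation can shift the isoelectric point of enzymes such as peroxiredoxins, making one fraction look enriched. But we sum across all twelve, so that movement largely cancels. Modifying a measured peptide would also tend to lower its signal.

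We can therefore say that a day of treatment with 5 μM human IAPP reproducibly raises the abundance of these enzymes roughly two- to threefold in Rin-5F cells, while most measured proteins change little. That is consistent with an oxidative stress response, although we have not measured oxidants or enzyme activity, or shown whether synthesis rose or degradation slowed.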